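Is a disabled channel as good as a missing one? Pore mutations in ORAI calcium channels can flatten a standard calcium entry assay, yet cells keep producing calcium spikes that soon stop when all three channel types are deleted. An undetected trickle probably keeps refilling their internal stores. A small alteration can leave enough activity to matter wherever its effects accumulate.

**Exercise**

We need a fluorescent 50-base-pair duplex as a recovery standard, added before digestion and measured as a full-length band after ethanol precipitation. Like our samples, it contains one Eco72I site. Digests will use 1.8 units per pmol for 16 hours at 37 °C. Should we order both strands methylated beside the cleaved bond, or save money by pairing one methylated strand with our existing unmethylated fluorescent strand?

**Solution**

The cheaper design trusts one small change to abolish a reaction, although any remainder has all night to act. The lone methyl group corresponds to the pore mutation, and accumulating fragments to the refilling stores. Cleavage of the standard would be mistaken for loss during precipitation, inflating every recovery-corrected result.

The analogy cannot supply the size of the error, which is a fact about Eco72I. Under these conditions it cuts roughly half of hemimethylated DNA, whichever strand is methylated. Unmethylated DNA is completely cut, while fully methylated DNA stays almost intact.

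Order both strands methylated. Before using the standard, compare digested and enzyme-free aliquots, which should match, and confirm that the same treatment completely cuts an unmethylated version.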